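Why should the number of neurons you record change your opinion of a brain? With calcium imaging, a standard estimate of how strongly activity propagates comes out too low when you follow only a few cells. Animals then differ merely through sampling. Any score with such a side input will spread subjects apart for the wrong reason.

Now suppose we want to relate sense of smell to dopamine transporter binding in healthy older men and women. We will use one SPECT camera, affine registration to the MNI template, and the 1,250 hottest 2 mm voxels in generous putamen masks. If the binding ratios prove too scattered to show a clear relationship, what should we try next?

Before recruiting more people, ask whether we sample them all alike. Our version of neuron count is the fraction of the striatum that we average. Striatal volume goes as intracranial volume^0.4, so affine registration leaves small-headed people with oversized striata. We take only their hottest core, and their ratios rise, while large heads read low. That scatter could bury a real association.

With neurons, you would equalise the count. Here the count is already equal, and we must vary it to even out the fraction. Take DET, the determinant of the native-to-template affine, checking that it is larger for smaller heads. Rerun the same scans with round(1250 × DET^0.6) voxels per side. You should see a weaker slope of ratio against DET and a narrower distribution. Then test the relationship with smell again.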